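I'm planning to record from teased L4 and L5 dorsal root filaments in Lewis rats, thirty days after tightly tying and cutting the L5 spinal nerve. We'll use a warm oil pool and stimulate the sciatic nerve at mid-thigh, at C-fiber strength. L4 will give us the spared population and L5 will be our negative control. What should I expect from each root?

Your control is negative only if a month-old break has stayed open. Tissue that can grow tends to bridge such breaks, so a once silent pathway may be working again.

L4 should respond, but quite possibly so will most L5 filaments, since one conducting axon makes a bundle positive. L5 fibers can grow past the outside of a tight ligature, restoring conduction from the sciatic nerve by two weeks and reaching the paw by three to four. You could easily dismiss their spikes as current spread, and go on treating all sciatic input as spared.

The extent may vary with surgical technique, so look beneath the knot with a dissecting microscope for a translucent strand, and sample 30–50 µm filaments across most of the root. To obtain a true negative, keep a responding filament on the electrode, cut the stump and all regrowth at the original lesion, and stimulate again. Its evoked spikes should disappear.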